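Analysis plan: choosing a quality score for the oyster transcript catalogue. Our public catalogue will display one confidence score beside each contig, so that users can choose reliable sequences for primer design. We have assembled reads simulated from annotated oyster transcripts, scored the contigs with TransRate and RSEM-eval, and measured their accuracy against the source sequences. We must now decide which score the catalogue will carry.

Both tools can give an accurate but redundant contig a bottom score when a better contig takes its reads. A pile-up of these contigs could decide our choice. We will therefore report each tool's Spearman correlation with accuracy twice: on all matched contigs, and after removing those at the bottom for either tool (TransRate's minimum, or RSEM-eval at or below zero, checked against read counts). The filtered result will never stand alone, because it selects on the scores. If the ranking reverses, we will name no overall winner and will display both scores.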